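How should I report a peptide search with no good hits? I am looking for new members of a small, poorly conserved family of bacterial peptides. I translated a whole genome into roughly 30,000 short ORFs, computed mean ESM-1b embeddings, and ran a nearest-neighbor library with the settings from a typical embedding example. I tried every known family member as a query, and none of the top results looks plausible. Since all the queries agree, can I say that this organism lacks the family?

You cannot say that yet. Look at which metric the library used, since embedding examples usually specify cosine. For short, divergent peptides against a whole genome, cosine can fail for all queries together, so their agreement is weak evidence of absence.

Go back to the raw mean-pooled vectors and turn off normalization. Score each ORF x against each query q with Σ|qᵢ − xᵢ| (Manhattan) or √Σ(qᵢ − xᵢ)² (Euclidean), and put the smallest values first. Simply selecting Euclidean on stored unit vectors will return the same ranking as cosine.

This advice rests on little evidence, and not every lab sees the benefit, so verify it for your family. Take a complete genome containing a known member, query it with the other members, and require the target to appear in the top five. A small decoy set can make a poor metric look fine.

Once that works, inspect the ORFs that repeatedly take the first two places in your genome. If none is credible, report "not detected" and describe the control.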